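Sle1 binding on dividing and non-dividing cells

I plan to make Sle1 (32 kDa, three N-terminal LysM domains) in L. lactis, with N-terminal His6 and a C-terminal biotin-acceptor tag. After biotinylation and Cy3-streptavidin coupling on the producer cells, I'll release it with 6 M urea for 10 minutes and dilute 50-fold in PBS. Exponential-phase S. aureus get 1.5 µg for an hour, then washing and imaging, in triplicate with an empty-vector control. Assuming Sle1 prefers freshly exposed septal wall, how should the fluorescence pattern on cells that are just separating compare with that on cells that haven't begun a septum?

Let's start with what the microscope detects, which is Cy3-streptavidin wherever it survives washing. If Sle1 weren't binding, we'd expect dim cells or scattered nonspecific staining. Native lactococcal biotin proteins are cytoplasmic and should barely be labelled, and the empty-vector preparation covers both those and free streptavidin. If Sle1 bound without preference, we'd see outlines all round the cells, with up to roughly double the brightness where two walls touch. We should therefore look for enrichment on the opening faces themselves.

Could our handling change where Sle1 goes? To erase the pattern, it would have to disable or redirect most of the probe. His6 is small, and streptavidin attaches at the opposite end from the LysM domains. These small domains generally refold readily, streptavidin's grip on biotin tolerates urea well, and dilution leaves only 0.12 M urea. The bulky complex may be excluded from a closed septum, but separating cells present that wall directly to the solution. We might lose some brightness, but a different target is unlikely.

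So we expect cells that are just separating to show strong, localised fluorescence at the division site, as a bright band or paired arcs along the cleft and newly exposed faces. Cells that haven't begun a septum should show weaker peripheral staining and no midcell band. Because S. aureus splits very quickly, recently born cells also lack a septum and may keep a bright patch on one side from the last division, which fits the same preference. The empty-vector sample should be nearly dark.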